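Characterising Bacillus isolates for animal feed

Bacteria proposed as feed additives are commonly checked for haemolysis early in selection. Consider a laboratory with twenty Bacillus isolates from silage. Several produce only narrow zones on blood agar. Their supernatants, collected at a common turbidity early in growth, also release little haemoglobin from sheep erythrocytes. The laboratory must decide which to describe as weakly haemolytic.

That description requires a further measurement in denser cultures. Matching turbidity makes cell densities comparable, but strains need not become active at the same density. In Brachyspira hyodysenteriae, an isolate that is weak on agar and at OD600 0.25 may be fully haemolytic near 0.55. Whether these Bacillus isolates behave similarly must be tested directly.

Choose an early and a later harvest from pilot growth curves, extending sampling if activity is still increasing. At both, assay independent cultures alongside density-matched strong and weak strains, using washed erythrocytes. Percentage lysis equals 100 × (S − B)/(D − B), where S, B and D are the absorbances for sample, sterile broth and detergent. Dilute saturating supernatants.

Compare candidates with the strong strain at each harvest, allowing for multiple comparisons and control variability. A weak isolate remains clearly lower at both. One that draws level has strong, density-dependent capacity, and one tested only early is unresolved. Candidates outside any established weak lineage deserve attention first. A weak result does not itself establish safety.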